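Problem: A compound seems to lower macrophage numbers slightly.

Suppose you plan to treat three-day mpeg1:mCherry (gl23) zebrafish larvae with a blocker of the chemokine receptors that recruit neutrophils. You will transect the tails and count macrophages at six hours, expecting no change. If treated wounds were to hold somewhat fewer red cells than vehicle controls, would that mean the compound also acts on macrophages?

The telling detail is that a drug aimed at neutrophils is being judged with a reporter that labels some neutrophils too. These red neutrophils make up roughly a seventh of the combined labeled macrophages and neutrophils at a six-hour tail wound. Blocking their recruitment lowers the red total even when macrophages arrive normally.

To fix the count, run the experiment in larvae that also carry mpx:GFP (i114). Take two-channel stacks through the entire tail, with single-transgenic siblings as threshold and bleed-through controls. Within the same anatomical region of each larva, inspect single slices and tally red-only cells (R), green-only cells (G) and cells filled evenly with both colors (D). Resolve overlapping neighbors into separate cells. A red cell that merely holds green specks stays in R.

Record D/(R + G + D) for drug and vehicle, and take R as macrophages and G + D as neutrophils. If D falls while R holds steady, attribute the missing red cells to the compound's intended effect on neutrophils.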